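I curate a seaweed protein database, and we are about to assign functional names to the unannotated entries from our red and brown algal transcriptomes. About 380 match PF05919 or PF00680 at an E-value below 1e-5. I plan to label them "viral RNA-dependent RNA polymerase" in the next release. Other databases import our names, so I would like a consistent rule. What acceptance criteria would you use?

The customary rule is to transfer the family name above some score and coverage threshold, but these profiles can give excellent scores to the wrong enzyme. Their training alignments have included reverse transcriptase (RT) relatives, including group II intron proteins, which also occur in algal organelles.

Base your rule on a comparison instead. Download the source alignments for your Pfam release and infer a phylogeny from each. Use members with established functions to mark the RNA-dependent RNA polymerase (RdRp) and RT branches, then make a profile from each group. If an alignment has no RT branch, leave it whole, but still check your entries against RTs.

Run all 380 through both profiles and take the RdRp bit score minus the RT bit score. Only a positive value keeps an entry eligible. Set the width of an unresolved zone around zero by testing known RdRps and RTs that you left out of the profiles.

Finally, remove entries with strong RT BLAST matches or RT-like PalmScan cores. Assign the viral name only with two additional supports, such as a PalmScan RdRp core and a BLASTP score above 50 bits against a known RdRp.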